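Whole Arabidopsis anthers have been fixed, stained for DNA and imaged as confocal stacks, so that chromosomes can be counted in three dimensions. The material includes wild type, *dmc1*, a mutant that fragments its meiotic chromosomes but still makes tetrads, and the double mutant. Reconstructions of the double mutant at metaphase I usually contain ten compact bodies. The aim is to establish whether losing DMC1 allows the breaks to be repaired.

Start with what the microscope counts. A stained body is a mass of chromatin that stays together, and it need not contain continuous DNA.

Each univalent consists of two sister chromatids joined by cohesin. If one chromatid breaks, its pieces can remain attached to the other. A repaired univalent and a broken one can therefore each give one body, however good the reconstruction.

Centromeric cohesion persists until anaphase II. Only then are the sisters fully released, so visible damage at earlier stages is a lower bound on real damage. The procedure follows from this.

1. Image roughly 50 or more cells at anaphase II to early telophase II per genotype, from several plants. These decide the question. Tally metaphase II separately, since sisters are still joined.
2. Count fragments and bridges in each cell. Grade severity too, because the percentage of damaged cells can saturate and conceal partial repair.
3. Score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. Uneven distribution of whole chromosomes is not breakage.
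4. For each plant and stage, calculate F = fragmented cells / cells scored. Compare the double mutant with both singles, using plants as replicates.
5. Subtract each meiosis I value of F from the deciding value. A rise greater than that in *dmc1* suggests hidden damage.
6. Count seeds per silique. Repaired univalents still segregate randomly, so full rescue predicts the low fertility of *dmc1*.

Conclude that repair is restored only if late fragmentation stays near the *dmc1* level and breaks are shown to form, for example by γH2AX staining. If nearly all late cells are fragmented, report a milder phenotype with defective repair.

Masking by cohesion is inferred and has not been tested directly. Unresolved links between chromatids could also snap at separation, so measure the gap between stages in your own stacks.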